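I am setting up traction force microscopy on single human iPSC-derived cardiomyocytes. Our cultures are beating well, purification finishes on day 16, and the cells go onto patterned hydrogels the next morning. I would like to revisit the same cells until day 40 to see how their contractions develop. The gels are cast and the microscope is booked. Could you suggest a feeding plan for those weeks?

Feed with lactate purification medium throughout: glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Replate in it and replace it every two days until day 40. The cells need no glucose recovery period. Standard glucose medium makes them larger and stronger at day 20, but they then weaken and die earlier, especially on stiff gels, which would undermine your time course. Results differ between labs, so check both media on your own line through day 40, comparing force and survival at every stiffness you use.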